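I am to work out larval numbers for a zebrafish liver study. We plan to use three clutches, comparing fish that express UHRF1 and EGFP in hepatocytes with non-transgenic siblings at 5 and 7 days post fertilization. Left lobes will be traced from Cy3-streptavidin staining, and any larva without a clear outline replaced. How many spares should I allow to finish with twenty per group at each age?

Spares help if failures are random. But these outlines come from a substance inside the cells we are perturbing, and when stress removes an identifying signal, the failures gather among the most affected specimens. Blood analysers meet this with neutrophils, which release their identifying enzyme during isolation, so that some get counted as another cell type.

Our signal is endogenous biotin, and our stress is UHRF1 overexpression. These livers stain on day 5 and lose staining by day 7, probably through loss of hepatocyte functions, although EGFP still shows them. Siblings stain normally. My replacement rule could reject the entire older transgenic group, while entering zeros would declare existing livers absent.

No number of spares rescues a stain that vanishes in one group. I'll preserve EGFP, avoid peroxide, and image both channels. For each day 5 transgenic, I'll trace both independently and calculate d = ln(EGFP area / Cy3 area). The confidence interval for exp(mean d) should sit close to one relative to our effect, with no trend in d with size. If so, I'll allow spares for ordinary handling losses, and trace transgenics by EGFP and siblings by streptavidin.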